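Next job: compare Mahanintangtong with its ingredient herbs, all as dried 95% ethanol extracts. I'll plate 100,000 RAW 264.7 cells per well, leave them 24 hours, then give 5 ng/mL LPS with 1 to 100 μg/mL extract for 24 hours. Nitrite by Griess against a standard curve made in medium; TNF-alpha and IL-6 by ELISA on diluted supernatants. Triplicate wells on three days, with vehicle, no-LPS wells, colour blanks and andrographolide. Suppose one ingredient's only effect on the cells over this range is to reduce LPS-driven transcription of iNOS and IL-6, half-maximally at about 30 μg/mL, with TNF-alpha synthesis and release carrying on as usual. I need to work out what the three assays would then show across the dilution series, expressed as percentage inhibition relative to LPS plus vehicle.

There is no viability assay in this plan, and ethanol extracts at up to 100 μg/mL can kill macrophages, which would lower nitrite and cytokines and pass for inhibition. For that to explain the result, though, this ingredient would have to cost me cells, and its only effect here is on iNOS and IL-6 transcription. Substantial early cell loss would also tend to pull TNF-alpha down with the other two. Cell number will match the vehicle wells, so I can read the reductions as less output per cell.

Nitrite and IL-6 should both fall with dose. Each accumulates over the 24 hours from new transcription, and the extract is present from the moment LPS goes in, so both should follow the transcriptional effect fairly closely. Assuming a simple curve with a Hill slope of one that can approach complete inhibition, the fraction inhibited is concentration divided by concentration plus 30. That gives rough values of 3% at 1 μg/mL, 9% at 3 μg/mL, 25% at 10 μg/mL, 50% at 30 μg/mL and 77% at 100 μg/mL. The lowest two doses will probably be lost in well-to-well scatter, and the top dose will not reach a plateau. The two curves need not overlap exactly, since nitrite is a further enzymatic step removed from the transcript.

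TNF-alpha will stay at the LPS plus vehicle level throughout, so its inhibition will scatter around 0%, with some slightly negative values.

For the calculation, I'll subtract the colour blanks from the Griess readings, correct the ELISAs for dilution, subtract the no-LPS baseline, and take 100 × (1 − treated/vehicle) for each day before averaging the three days. The entry for this ingredient should show an IC50 of roughly 30 μg/mL for both nitrite and IL-6, and no inhibition of TNF-alpha up to 100 μg/mL.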